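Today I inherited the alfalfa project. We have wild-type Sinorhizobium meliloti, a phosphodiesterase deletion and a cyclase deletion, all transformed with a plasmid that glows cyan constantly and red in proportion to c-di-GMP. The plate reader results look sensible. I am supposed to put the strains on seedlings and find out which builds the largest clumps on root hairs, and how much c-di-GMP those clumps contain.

Most people would outline the clumps in cyan and read red from the same roots. But sharing a plasmid does not mean sharing its side effects. The phosphodiesterase deletion should drive the sensor hardest, and if that loosens its clumps, my best aggregator could look like my worst. Neither channel would then describe the undisturbed strain.

I will therefore build a GFP-only counterpart of each strain, with constitutive expression, and put it on its own seedlings at the same dose for the same time. Those seedlings will be the larger set and will supply every area and count, empty roots included.

Next I will see whether each sensor strain reproduces its counterpart's clump size, number and packing, beginning with the phosphodiesterase deletion. If it does, I can divide red by cyan after subtracting each background. If it does not, a constitutive mCherry version will show which label is the odd one out, and I will list the level on roots as not reliably measurable.

This concern rests on slim evidence from another host. Our plasmid may be harmless, and the paired seedlings will tell me.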